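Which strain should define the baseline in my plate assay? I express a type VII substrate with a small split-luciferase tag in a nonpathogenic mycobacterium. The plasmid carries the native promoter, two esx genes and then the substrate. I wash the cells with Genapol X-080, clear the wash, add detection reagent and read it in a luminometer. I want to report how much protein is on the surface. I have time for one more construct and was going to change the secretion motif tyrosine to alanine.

Best answer: Use that construct to delete both esx genes from the plasmid.

Release into the medium and extraction by Genapol can have different requirements. A motif mutant can vanish from the medium yet remain about as extractable as the wild type. Your luminometer reads whatever the detergent collects, so subtracting that mutant could erase nearly your whole signal. Removing the upstream pair can empty both fractions while the cells continue to make the substrate.

1. Delete the pair, keeping the promoter and the substrate's ribosome-binding site, coding region, motif and tag intact.
2. From the parent and deletion strains, prepare whole cells, culture supernatant, Genapol extract and extracted pellet. Lyse the cell samples and read all four against matching buffer blanks. A dark supernatant well does not validate the extract control.
3. Check that the deletion strain makes enough substrate for a dark extract well to mean something. It need not exceed the parent, because blocked substrates often fail to accumulate.
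4. Blot for a cytosolic lysis marker and an endogenous surface protein. The second shows that extraction and general export still work.
5. Accept the control if the substrate is present in cells and absent from both extract and supernatant. If the extract still glows, consider compensation by chromosomal esx copies, pair-independent export or nonspecific extraction, and test a mutant of the responsible secretion system.

Before calling the protein surface exposed, confirm that separately, for example by staining intact bacteria. Extractability and antibody access can disagree.

The support for this choice is thin, coming from qualitative blots of one heterologously expressed substrate, so let your four fractions decide. Motif mutations do block surface localization of some proteins, and yours would be usable if you showed that it empties the detergent extract.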